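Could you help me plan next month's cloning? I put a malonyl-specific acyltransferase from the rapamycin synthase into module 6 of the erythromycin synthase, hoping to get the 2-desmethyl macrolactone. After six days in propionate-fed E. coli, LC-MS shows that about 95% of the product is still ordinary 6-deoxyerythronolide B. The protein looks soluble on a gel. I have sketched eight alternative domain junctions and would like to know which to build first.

Raise the malonyl-CoA supply before rebuilding any junctions. Propionate-fed cells have so little of it relative to methylmalonyl-CoA that a good swap can make mostly parent product.

Introduce Rhizobium trifolii matC and matB to import and activate malonate. At induction, add 20 mM neutralized sodium malonate alongside 20 mM propionate. Test both hosts with and without malonate, and check that the desmethyl titre itself rises. The ratio can shift over a hundredfold, though domains may differ. Return to your junctions if it stays poor despite a measured increase in malonyl-CoA.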